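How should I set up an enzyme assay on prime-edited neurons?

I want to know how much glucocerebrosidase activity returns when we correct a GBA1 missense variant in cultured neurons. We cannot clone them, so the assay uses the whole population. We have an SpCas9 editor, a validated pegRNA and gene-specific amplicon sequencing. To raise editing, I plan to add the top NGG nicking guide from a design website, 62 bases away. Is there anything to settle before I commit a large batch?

Best answer: Settle the nicking guide, because indel alleles will stay in your population and can make rescue look weaker than it is. Yours is a PE3 guide, able to nick while the pegRNA is nicking the other strand. A PE3b guide needs the edit to be present, which mostly separates those events. Websites that consider only NGG often find none, yet SpCas9 can also make useful nicks at NAG.

Start with before and after versions of your locus. Search the after version for 20-base protospacers next to either PAM, on the strand opposite your pegRNA protospacer. A hit is PE3b if editing changes its protospacer or creates its PAM, even when the nicks almost coincide. An NAG that becomes NGG offers only partial protection.

Buy those hits first. New PAMs and edits in the ten or so bases nearest the PAM discriminate best, and NGG wins a tie. Use any remaining capacity for NGG PE3 guides 40–100 bases away in either direction, including yours. With U6, a spacer whose first G is in position two can be shortened to 19 bases, though that tip is borrowed from pegRNAs.

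Next, sequence a small replicated pilot with untreated and pegRNA-only neurons. Count correct, indel-free reads as fractions, and calculate (treated − baseline)/(1 − baseline). Set an indel ceiling, reject guides that exceed it or fail to beat the pegRNA alone, and take the best correction-to-indel ratio remaining. If nothing survives, skip the nick. This pilot matters because NAG nicking has barely been tested, some guides may do nothing, and one changed base may give limited selectivity.

For clean but weak editing, try adding non-nicking guides with 14–15-base spacers, 30–60 bases from the pegRNA on either strand, then recheck indels.

Finally, run your enzyme assay with the chosen design, and report activity alongside correction and indels from that same batch.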